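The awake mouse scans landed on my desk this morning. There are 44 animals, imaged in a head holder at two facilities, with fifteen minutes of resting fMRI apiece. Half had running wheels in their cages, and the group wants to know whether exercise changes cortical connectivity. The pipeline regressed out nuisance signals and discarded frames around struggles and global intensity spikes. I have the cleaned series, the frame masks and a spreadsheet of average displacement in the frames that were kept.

My reflex is to correlate connectivity with that spreadsheet column and move on if nothing shows, but the column was calculated after the struggles were deleted. A mouse with half its frames missing could look as quiet as one with nearly all of them, while giving a much poorer connectivity estimate. I could mistake that for an exercise effect.

The masks give me what is missing: frames discarded and fraction kept. Since every scan is the same length, these will yield equivalent tests. I will carry them alongside mean displacement.

I will fix 1,000 random grey matter voxels in template space and correlate each connection among them with each measure across mice. I must keep the facilities separate, because differences between them could distort pooled correlations. Repeatedly shuffling each measure among animals gives me its chance distribution. Then I calculate the area common to the real and chance densities. I want more than 95% everywhere, and a pass on displacement cannot excuse a failure on frame loss.

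If something fails, I will revisit the nuisance regression and look at every mouse's connectivity histogram, expecting a peak near zero and a slightly positive mean. Corrupted images and registrations I cannot repair go out. So do animals more than three interquartile ranges below the lower quartile for fraction kept, or that far above the upper quartile for motion.

Then I rerun all three checks. For a lingering failure, I can remove the mouse with the smallest fraction kept, retest, and continue only until everything passes. If that starts eating into the sample, I need different denoising.

All this gets settled before I open the wheel assignments, with overlaps recorded before and after exclusions. The target is only a convention, thinly tested in people, so I will bootstrap the mice to see how fragile my verdict is. Even a pass will not clear every connection.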